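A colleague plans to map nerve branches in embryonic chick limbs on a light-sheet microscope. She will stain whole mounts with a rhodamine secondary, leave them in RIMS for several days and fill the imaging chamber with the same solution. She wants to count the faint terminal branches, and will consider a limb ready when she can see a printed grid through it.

The grid tests transparency but says nothing about how brightly the label shines. Rhodamine is dimmed by the iohexol in RIMS, whichever microscope excites it, so a clear limb could still yield too few branches.

She should add a pilot with OPTIClear, whose lower iohexol content eases this loss without removing it. The aqueous recipe is 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine, all w/v, at pH 7–8 set with hydrochloric acid. Limbs need at least six hours in it at 37 °C. It also goes in the chamber, so her optics must suit an index of 1.47–1.48.

Which medium is brighter in chick tissue remains an open question. She should image spare limbs in buffer, then in either medium at matching exposure and laser power. The useful measure is branch signal over background, shallow and deep, after equilibration and after her customary wait.

I recommend changing to OPTIClear if it improves that measure, and approving the original plan if RIMS performs as well.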